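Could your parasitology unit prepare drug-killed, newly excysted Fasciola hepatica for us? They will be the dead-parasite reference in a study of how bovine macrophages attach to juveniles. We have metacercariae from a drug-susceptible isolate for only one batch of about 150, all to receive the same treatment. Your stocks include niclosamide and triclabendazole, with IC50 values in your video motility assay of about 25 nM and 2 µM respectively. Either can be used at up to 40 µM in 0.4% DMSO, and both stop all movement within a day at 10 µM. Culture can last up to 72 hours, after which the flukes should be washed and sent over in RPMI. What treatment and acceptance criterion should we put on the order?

These flukes must be dead when they meet the macrophages, and both potency figures describe movement. Niclosamide looks the easy choice, being eighty times more potent, with immobility as the release criterion.

If that order were filled perfectly and the reference still failed, the likeliest reason would be that the flukes were motionless but alive. Niclosamide uncouples mitochondria, and muscle can stop for want of ATP well before tissue is irreversibly damaged. Newly excysted juveniles carry glycogen and have some capacity for fermentation, so they might persist with an intact surface, or recover after washing. Prolonged uncoupling could well kill them, but the 25 nM figure cannot tell me that. With only one batch, I take this risk seriously.

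Triclabendazole is weaker in the motility assay, but that matters little when we can give twenty times its IC50. Sustained exposure is expected to damage the tegument and underlying tissue, which is a more convincing route to irreversible death. The isolate is susceptible, and the lack of host metabolism should not matter, since the parent compound already stops movement in culture. Serum albumin would bind much of it, so I would leave serum out.

Tegument damage could itself change macrophage attachment, but any killed preparation risks an altered surface, so I would simply describe these as drug-killed when interpreting the comparison. Carryover should be modest from such tiny flukes after thorough washing, and 0.4% DMSO is unlikely to matter.

I would order triclabendazole at 40 µM in 0.4% DMSO for the full 72 hours in serum-free RPMI at 37°C, followed by repeated washing. Accept the batch only if no fluke moves after washing and rewarming in drug-free medium, and every member of a sacrificed sample of about fifteen shows propidium iodide staining throughout the body tissues, beyond the gut or surface alone. I am moderately confident that this treatment will kill the batch, and much surer that stillness alone would be inadequate evidence of death.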